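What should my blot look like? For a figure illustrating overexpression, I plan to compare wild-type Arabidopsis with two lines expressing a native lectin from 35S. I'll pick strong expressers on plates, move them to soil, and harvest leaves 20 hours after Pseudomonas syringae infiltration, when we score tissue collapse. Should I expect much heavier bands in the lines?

Best answer: You're selecting in one condition and predicting for another. Protein abundance reflects production and removal, and stress can change either, in every genotype. Your plate screen could thus exaggerate or undersell the difference at 20 hours, and you might blame the blot for a real change.

Heavier bands are possible but not assured. After Pseudomonas infiltration, 35S products can diminish, stay level or accumulate within a day. Different labs see different things, and no one knows why. Native induction can also bring wild-type transcript level with the lines.

To find out, load untreated, 20-hour mock and 20-hour infected samples for each genotype, using the leaves you score. Choose an antibody that detects both lectin sources and a loading reference proven stable in infection, and measure RNA alongside. Label a line as overexpressing only if its infected lane exceeds the infected wild-type lane.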